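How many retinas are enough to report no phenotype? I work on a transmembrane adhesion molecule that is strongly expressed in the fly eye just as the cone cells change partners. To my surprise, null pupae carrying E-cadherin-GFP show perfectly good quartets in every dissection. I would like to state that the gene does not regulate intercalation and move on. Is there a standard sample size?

Best answer: No number of null retinas settles this. Deleting an adhesion molecule everywhere can leave rival junctions balanced, while deleting it from particular cells tips the contest. Make small, labeled clones with your allele. Once wild-type quartets have finished, calculate the defective fraction separately according to whether one or both cells are mutant in the separating cone pair, the joining pair, or the surrounding primary pigment pair. Don't pool them or skip the pigment cells. Compare against wild-type clusters alongside and your nulls. Until then, claim only that uniform loss allows intercalation.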